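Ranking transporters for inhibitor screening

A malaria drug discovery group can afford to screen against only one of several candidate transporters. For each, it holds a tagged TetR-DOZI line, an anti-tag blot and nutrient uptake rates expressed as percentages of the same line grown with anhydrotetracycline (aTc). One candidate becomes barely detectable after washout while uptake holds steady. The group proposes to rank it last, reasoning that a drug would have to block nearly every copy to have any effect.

Every percentage in this data set has an engineered culture as its denominator. Tagging, selection or incomplete rescue by aTc may have lowered that culture's transport before washout began, even if it multiplies well. Setting it to 100% erases the loss. A transporter so sensitive to dosage that engineering alone removes most of its activity could therefore land at the bottom of the ranking.

Before ranking, obtain absolute uptake per cell, P, for each line and its unmodified parent, stage-matched and with and without aTc. Calculate these ratios and their product, with confidence intervals:

B = P(line, +aTc)/P(parent, +aTc)

W = P(line, −aTc)/P(line, +aTc)

When aTc has no effect on the parent, B × W gives the share of normal transport left after depletion. Relate it to protein abundance using an antibody against the native protein, since the parent has no tag.

The argument for spare capacity requires both ratios to be near one. With a low B, the candidate should stay under consideration until a knockout establishes its contribution. Nobody knows how common impaired baselines are, so check every line.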